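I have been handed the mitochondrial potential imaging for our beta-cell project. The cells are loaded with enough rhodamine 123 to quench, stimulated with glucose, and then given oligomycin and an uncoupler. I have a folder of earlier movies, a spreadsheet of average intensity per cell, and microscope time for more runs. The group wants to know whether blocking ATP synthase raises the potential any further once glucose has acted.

What is in those averages? Hyperpolarization pulls dye out of the cytosol, so cytosolic light is what I need. But mitochondria supply at least ten times more, and I would be trusting quenching to hold that constant. Oligomycin can dim them, and a 5% loss could look like half the cytosolic dye disappearing. That error would repeat faithfully, survive normalization, and leave the uncoupler response looking normal. I need somewhere without mitochondria to measure, and nuclear dye follows the cytosol.

First I will check whether the old movies resolve nuclei. If they do not, their oligomycin steps stay uninterpreted.

For new runs, I will load 10 µg/mL dye for 30 minutes at 37°C and wash. Using a 60×, NA 1.4 objective at about 0.2 µm per pixel, I will record baseline, glucose, oligomycin and 1 µM FCCP.

Mitochondria move, so one frame cannot show that a region is clean. I will apply a spatial high-pass filter that keeps mitochondria and removes diffuse light, take the maximum projection over time, and draw inside the nuclear areas that remain empty. I will measure these on unfiltered, background-subtracted images, divide by baseline, and check that FCCP raises them.

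Then I will overlay the nuclear, filtered mitochondrial and whole-cell traces. A nuclear fall supports hyperpolarization. A fall in only the other two does not, although it would not mean ATP synthesis was absent. The artifact is established only in insulinoma lines, so this overlay is also my test for it in primary cells.

Even nuclear traces are semiquantitative. To confirm, I will equilibrate cells for 2–3 hours with 7.5 nM TMRM, a bis-oxonol, and 1 µM each of tetraphenylborate and zosuquidar, keeping all present throughout. After the same treatments, I will record 20 minutes of decay in valinomycin, antimycin and oligomycin, step potassium to 80 mM, and depolarize fully with paraformaldehyde and gramicidin in high potassium. Millivolts will require a kinetic redistribution model plus measured mitochondrial volume fraction and dye binding.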